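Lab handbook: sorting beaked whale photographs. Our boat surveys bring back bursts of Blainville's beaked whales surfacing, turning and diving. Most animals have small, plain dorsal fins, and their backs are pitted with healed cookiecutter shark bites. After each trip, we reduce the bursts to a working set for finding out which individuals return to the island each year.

Most people first select close, broadside fin shots. That loses evidence, because sunken scars can show better obliquely, probably through shading.

1. Keep readable frames at any angle or distance, even without the fin, because scars identify these animals.
2. Grade scar photographs on focus and contrast alone, since these reflect legibility.
3. Score angle and fin visibility separately, for fin matching only, so they never disqualify scars.
4. Follow known scars through several surfacings to find your limits, because the oblique advantage is unmeasured and may vary between species.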